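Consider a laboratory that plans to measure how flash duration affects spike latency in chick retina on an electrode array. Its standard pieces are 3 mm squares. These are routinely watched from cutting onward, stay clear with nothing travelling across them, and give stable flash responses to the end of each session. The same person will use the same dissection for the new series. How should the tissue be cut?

Array recordings report spikes from living tissue, so latencies depend on the piece staying responsive. In chick retina, corners tend to start spreading depression, which appears as a moving milky front and can suppress responses throughout a piece. A rounded, gently handled piece is therefore the usual default for a new preparation.

Here, however, the squares are observed from the first cut, show no fronts and respond steadily throughout. The problem is absent from this preparation, and rounding has no demonstrated advantage of its own. The laboratory should keep its squares and measure latency as planned.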